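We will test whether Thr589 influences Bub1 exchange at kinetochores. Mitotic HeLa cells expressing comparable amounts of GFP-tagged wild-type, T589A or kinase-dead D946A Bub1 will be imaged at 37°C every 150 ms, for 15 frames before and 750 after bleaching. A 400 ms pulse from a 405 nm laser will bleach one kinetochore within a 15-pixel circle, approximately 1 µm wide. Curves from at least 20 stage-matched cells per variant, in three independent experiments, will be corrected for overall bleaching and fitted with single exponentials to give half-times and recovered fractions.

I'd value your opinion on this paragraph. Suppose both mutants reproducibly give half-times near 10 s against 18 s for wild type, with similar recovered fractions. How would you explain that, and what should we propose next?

If this result misled you, I would suspect the free Bub1 inside the bleach circle. Mutants with more cytoplasmic signal could appear faster even at equal expression, because that pool refills by diffusion. However, it refills a 1 µm spot within roughly a second. You would need something like an extra quarter of the recovery to be that fast to turn 18 s into 10 s. At 150 ms sampling, this would be an obvious initial jump and a poor single-exponential fit. Check by refitting without the first second or two, but I expect the difference to survive.

A truncated plateau could also distort the fits, but your 112 s recording covers about six wild-type half-times, which is ample.

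I would conclude that both mutants exchange faster, with apparent off-rates of about 0.07 versus 0.04 per second and no evident change in the immobile fraction. The simplest explanation is that Bub1 autophosphorylation at Thr589 prolongs kinetochore residence, although matching phenotypes don't prove a shared pathway. Next, test whether Thr589 phosphorylation disappears in D946A, whether the double mutant stays near 10 s, and whether T589D or T589E restores slower exchange to kinase-dead Bub1, ideally with endogenous Bub1 depleted.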